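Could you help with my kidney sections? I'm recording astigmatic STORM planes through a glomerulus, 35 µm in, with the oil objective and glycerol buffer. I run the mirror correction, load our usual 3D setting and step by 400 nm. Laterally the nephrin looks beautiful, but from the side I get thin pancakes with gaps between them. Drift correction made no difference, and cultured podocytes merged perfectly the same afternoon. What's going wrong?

Most likely your usual 3D setting applies too little astigmatism for 35 µm. Even in glycerol, higher-order spherical aberration survives correction and makes spots rounder, compressing each plane's z values. To confirm, step an isolated feature by 200 nm and see whether its fitted z moves much less.

- If it does, increase the astigmatism with depth. Simulate your PSF at 35 µm, subtract the modes the mirror corrects, and choose the amplitude that reproduces your coverslip calibration curve. Verify on beads 35 µm deep in index-matched gel, then repeat the step test in tissue. Refitting existing data with an in situ PSF model such as INSPR may fix the scale, but cannot recover lost z sensitivity.
- If z tracks correctly, your usable range is probably too narrow. Loosen the z and width filters, and check that loading the 3D setting doesn't overwrite the mirror correction.

Either way, use 200 to 250 nm steps so that planes overlap, cycling through them repeatedly to spread bleaching. If gaps persist, choose glomeruli nearer the coverslip.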